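Cells that barely stain for an HIV surface protein seem, at a glance, to make little of it. Yet the protein can be plentiful, with a sugar chain shielding the chosen antibody's site. Antibodies directed elsewhere reveal it. Brightness depends on access as well as abundance.

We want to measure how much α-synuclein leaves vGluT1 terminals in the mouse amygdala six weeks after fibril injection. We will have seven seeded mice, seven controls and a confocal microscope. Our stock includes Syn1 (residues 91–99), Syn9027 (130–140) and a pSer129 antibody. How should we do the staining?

Our groups differ in what surrounds the target, and anything that crowds a binding site can imitate loss.

- The surface protein corresponds to terminal α-synuclein.
- The shielded site corresponds to the Syn1 epitope, at the fibril core's edge.
- The sugar corresponds to fibril packing, although masking here is unproven.

Syn1 alone would probably overstate depletion and label occupied terminals as empty.

Confirm any loss with the distant, C-terminal antibody. Stain adjacent series from every mouse with Syn1 or Syn9027, each alongside vGluT1. Put pSer129 on a third series, because it could compete with Syn9027. Segment on vGluT1, subtract background and average within animals. For each antibody, report 100 × (1 − seeded mean / control mean) first and the positive fraction second. Limited evidence suggests that the intensity losses will roughly agree, while Syn1 will show a far larger drop in positive terminals.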